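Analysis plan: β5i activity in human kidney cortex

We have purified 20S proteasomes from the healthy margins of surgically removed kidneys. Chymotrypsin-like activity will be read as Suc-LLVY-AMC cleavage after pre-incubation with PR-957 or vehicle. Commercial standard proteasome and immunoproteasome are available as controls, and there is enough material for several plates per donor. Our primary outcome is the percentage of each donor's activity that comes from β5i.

A hasty analysis would understate β5i and credit the missing activity to standard proteasomes. Kidney contains intermediate proteasomes, and the single intermediate (β1–β2–β5i) stays partly active at a dose that just blocks immunoproteasome. We will therefore calibrate on this least sensitive β5i subtype.

We will purify it from standard-proteasome cells strongly overexpressing β5i, confirming loss of β5 by immunoblot. Both controls, the single intermediate, the double intermediate (β1i–β2–β5i) and donor samples will be titrated from 10 nM to 10 µM, with matched enzyme concentration and pre-incubation. The working dose will fully block the single intermediate while sparing standard proteasome or, failing that, maximize their separation.

With I = 1 − treated rate/vehicle rate, and assuming activities add, the share is f = (I_sample − I_standard)/(I_reference − I_standard). The immunoproteasome reference will give our lower estimate and the single intermediate our upper one.

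Because this procedure is unvalidated in tissue, we will test whether β5i immunodepletion lowers the resistant activity. Until then, that activity will be reported as potentially including single intermediates.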